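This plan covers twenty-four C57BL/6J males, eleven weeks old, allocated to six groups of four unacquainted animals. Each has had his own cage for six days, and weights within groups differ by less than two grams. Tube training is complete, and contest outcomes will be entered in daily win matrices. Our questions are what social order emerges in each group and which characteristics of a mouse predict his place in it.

Because tube contact alone is unlikely to stabilize strangers within a week, each pair will first meet for 45 minutes in each member's home cage. Our primary predictor will be A/(A+B), where A is a male's defensive time and B is his opponent's. We expect higher values to accompany lower rank, with little contribution from attacks or weight. Ranks will come from at least seven subsequent daily tube tournaments and must persist for four round robins. Since findings vary between laboratories, we will verify that winners repeat more often than the chance rate of one half.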